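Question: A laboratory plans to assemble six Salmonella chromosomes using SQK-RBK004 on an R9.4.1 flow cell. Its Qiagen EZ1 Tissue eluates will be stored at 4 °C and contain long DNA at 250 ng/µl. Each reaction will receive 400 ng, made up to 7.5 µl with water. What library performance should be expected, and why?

Model answer: An extract is entering a sensitive reaction without cleanup, so its other constituents might suppress the response. Seawater analysis shows the danger, since negatively charged surfactants in a pooled extract conceal positively charged ones from a dye.

Such interference requires a sufficient dose. EZ1 eluate reportedly inhibits rapid library preparation above 2 µl, possibly because of sodium azide, so dilute extracts should be capped at that volume even if they miss the target mass.

Here, 400 ng divided by 250 ng/µl is only 1.6 µl, which is within the limit. Normal library performance is expected. The laboratory should add 5.9 µl of water and proceed with the full 400 ng.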